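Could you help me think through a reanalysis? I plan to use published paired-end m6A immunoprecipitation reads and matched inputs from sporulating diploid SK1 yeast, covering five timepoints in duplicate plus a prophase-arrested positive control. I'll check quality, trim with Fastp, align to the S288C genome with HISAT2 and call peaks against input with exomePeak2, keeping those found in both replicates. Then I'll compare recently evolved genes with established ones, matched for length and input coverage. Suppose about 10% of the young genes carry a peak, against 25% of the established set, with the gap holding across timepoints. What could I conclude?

The comparison depends on peaks being equally detectable in both gene sets, so the first concern is aligning SK1 reads to S288C. The strains differ at roughly 0.7% of bases, and default HISAT2 scoring tolerates about three high-quality mismatches per 100 bases. At that divergence, under 1% of 100-base reads would exceed the limit. Even young genes diverging by 2% would lose only roughly 15%, before any rescue by soft clipping. Those losses affect immunoprecipitate and input alike, largely cancelling in the enrichment ratio, while matching on input coverage accounts for reduced power and excludes genes absent from SK1. Turning 25% into 10% would require losing 60% of the young genes' peaks, far beyond this effect.

Antibody background deserves a separate look, because input corrects for abundance but not for sequence-dependent binding. Background shared equally by both sets would dilute the contrast. To create it, background would have to mark an extra 15% of established genes despite the matching. The existing samples offer a check: yeast m6A rises around meiotic prophase, so real peaks should strengthen then and in the arrested control, and favour RGAC motifs near 3′ ends. The gap can persist while both levels change.

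The supported conclusion is that, during SK1 sporulation, young genes are about 40% as likely as comparable established genes to carry a reproducible m6A immunoprecipitation peak, most plausibly because they are less often methylated. This is an association with gene age, and does not establish methylation stoichiometry or show that selection builds up sites over time.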